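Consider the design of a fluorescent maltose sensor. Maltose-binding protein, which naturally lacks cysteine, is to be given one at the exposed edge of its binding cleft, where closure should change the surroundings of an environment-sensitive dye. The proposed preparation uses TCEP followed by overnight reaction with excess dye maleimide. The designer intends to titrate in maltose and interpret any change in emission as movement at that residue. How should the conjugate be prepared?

Reduce with 10 mM DTT for 30 minutes, desalt thoroughly, and label promptly with fivefold dye for two hours. TCEP can leave an engineered cysteine in a disulfide dimer, as it does in cytochrome b5 T70C, where I suspect the treatment conditions are at fault. Excess maleimide left overnight labels amino groups regardless, and the product can still report binding. A maltose response therefore cannot locate the dye.

For this new protein, verify monomer on a nonreducing gel and map the labeled peptides. Attribute the response to the cleft residue only when it alone bears dye.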